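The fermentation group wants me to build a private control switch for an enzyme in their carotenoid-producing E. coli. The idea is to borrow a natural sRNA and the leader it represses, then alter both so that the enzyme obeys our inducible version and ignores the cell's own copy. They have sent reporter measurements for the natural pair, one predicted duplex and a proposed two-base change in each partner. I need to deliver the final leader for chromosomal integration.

This switch depends on recoding every site those sRNA bases use. If the leader has a second one, the proposed design could respond poorly to our version or remain under native control. I will mask the predicted site and search the leader and early codons again, keeping faint matches and wobble pairs. Given another candidate, I will recode each separately and both at once, then compare the two sRNAs on every reporter against its own empty-vector baseline. I will integrate only a leader that our sRNA represses and the native one does not.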